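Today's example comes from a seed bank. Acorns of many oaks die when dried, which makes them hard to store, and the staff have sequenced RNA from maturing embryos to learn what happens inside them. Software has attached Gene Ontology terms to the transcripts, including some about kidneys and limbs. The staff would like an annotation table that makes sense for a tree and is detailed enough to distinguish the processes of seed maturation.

You might picture the ontology as something to prune: find a term forbidden in plants and saw off the branch. But plant curators have used terms on some of those branches, and terms that regulate them. Real functions fall with the cut.

So begin with what botanists have demonstrated. Take the experimental terms for all green plants, add those exclusive to plants, and climb upward, collecting ancestors. When a taxon constraint disagrees, open the annotations. Is this a real plant process? Keep it. Does it look like a prediction filed under a manual evidence code? Reject it and redo the climb.

What about the kidney labels? Walk up each path to the most specific term you allow, and record that as a hypothesis beside the original.

Then inspect what you kept and lost. Explain any lingering animal terms and missing experimental annotations. Look especially for seed dehydration, which may be absent simply because nobody has annotated it, and add it yourself. Whether all this improves accuracy is still unknown, so check against experimental annotations you have held out.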